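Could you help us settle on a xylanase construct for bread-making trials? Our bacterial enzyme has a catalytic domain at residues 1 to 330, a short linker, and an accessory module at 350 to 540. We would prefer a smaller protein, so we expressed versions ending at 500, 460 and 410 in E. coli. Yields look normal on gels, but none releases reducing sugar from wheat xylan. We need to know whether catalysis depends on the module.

Most people would next make finer cuts between 500 and 540 to find where activity disappears. That might only locate the point at which the module's fold breaks. A damaged module can interfere with the catalytic domain despite a normal yield, and all three of your variants contain one. Activity may reappear once it is gone altogether.

First, and most importantly, make the catalytic domain by itself. Check the boundary against homologs, then place stops after residues 335, 342 and 349. Express the module separately too, so that each half has been tested.

Next, assay equal molar amounts alongside the intact enzyme and an empty-vector preparation, incubating long enough to detect slow sugar release. Calculate percent activity as 100 × (variant rate − blank rate) / (intact rate − blank rate). Repeat any positive with an independent clone.

If the lone domain works, catalysis on this substrate does not require the module, although performance in dough needs its own test. Recovery is not guaranteed. If all three new versions are inactive yet abundant and demonstrably folded, dependence on the module becomes much more credible.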